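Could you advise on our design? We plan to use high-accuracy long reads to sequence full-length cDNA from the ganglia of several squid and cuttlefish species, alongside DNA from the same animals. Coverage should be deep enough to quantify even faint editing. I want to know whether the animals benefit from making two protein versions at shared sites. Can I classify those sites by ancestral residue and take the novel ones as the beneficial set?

Keep both classes. However accurate your reads, an ancestral G tells you only that G once worked. Some shared, strongly edited sites probably benefit from staying editable, so ask whether the group resists becoming G.

Start by comparing G substitution at recoding and synonymous edited sites, where labs get opposite answers. Swap species, then separately alter your rule for ancestral editing.

Next, take one branch at a time. A descendant with G shows no editing, so call ancestral sites from two or more other species off the branch, including one descended from its ancestor.

Multiply the strong synonymous count (above 10% editing) by the nonsynonymous-to-synonymous ratio among weak sites (below 5%). Taking weak sites as A-preferring, this caps the strong recoding sites that prefer A. Assign those the background nonsynonymous A-to-G rate, assign the remainder the synonymous rate, and sum. Get both rates from comparably conserved unedited adenosines in edited genes, first inside and then outside 200 bases of recoding sites.

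Simulate a million totals with sampling error, taking P as the fraction at or below your count. Claim a collective benefit only if a deficit withstands both backgrounds and changes of species, rule, tree and cutoff.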